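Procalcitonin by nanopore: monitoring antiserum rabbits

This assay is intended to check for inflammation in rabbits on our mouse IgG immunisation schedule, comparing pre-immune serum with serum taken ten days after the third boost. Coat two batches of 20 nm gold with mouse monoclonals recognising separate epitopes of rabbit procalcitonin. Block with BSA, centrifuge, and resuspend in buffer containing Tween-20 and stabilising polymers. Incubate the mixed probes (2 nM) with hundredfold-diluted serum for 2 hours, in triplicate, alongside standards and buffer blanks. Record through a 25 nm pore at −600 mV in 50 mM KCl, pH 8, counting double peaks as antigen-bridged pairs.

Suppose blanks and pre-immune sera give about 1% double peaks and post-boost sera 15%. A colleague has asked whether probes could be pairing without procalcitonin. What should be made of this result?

The 15% cannot be read as procalcitonin or as evidence of inflammation. The probes are very probably being paired by rabbit antibodies against mouse IgG.

Spontaneous sticking and chance co-passage are not the explanation. Both would also occur in the blanks and pre-immune sera, which limits them to about 1%. Those controls, however, lack the very thing the immunisation was designed to produce. Both probes are coated with mouse IgG, and a bivalent anti-mouse antibody can bridge two of them. BSA and Tween-20 will not prevent this specific binding.

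The amounts strongly favour this route. Boosted serum contains roughly 0.1–1 mg/ml of specific antibody, or about 7–70 nM after dilution, against 2 nM of probes. Procalcitonin at even 10 ng/ml would be diluted to roughly 8 pM, enough to pair less than 1% of the particles. The observed signal needs a few hundred picomolar of bridges. Standards would look normal throughout, because they contain no anti-mouse antibody.

To confirm this, test post-boost serum with gold coated in irrelevant, isotype-matched mouse IgG, which should give similar pairing. For a usable measurement, remove the rabbit IgG with protein A/G or add a large excess of free non-immune mouse IgG, then check that the irrelevant probes return to baseline and that spiked procalcitonin is recovered. The serum will probably also need much less dilution for real procalcitonin to be detectable.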